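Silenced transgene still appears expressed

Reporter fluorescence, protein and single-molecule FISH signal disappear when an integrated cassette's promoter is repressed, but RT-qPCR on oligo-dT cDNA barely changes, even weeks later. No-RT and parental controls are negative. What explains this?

The likeliest explanation is a polyadenylated antisense transcript running through the cassette from flanking host DNA. It would escape repression, make no reporter and be invisible to your FISH probes, but oligo-dT RT-qPCR detects either strand.

Check the construct map first, though. If your amplicon lies in a region shared with a separately driven selection marker, such as a lentiviral WPRE, move it into the reporter coding sequence.

Otherwise, prime separate RT reactions with each qPCR primer, including a no-primer control for self-priming. The forward primer copies antisense RNA, so that signal should persist while the reverse-primed signal falls with repression.

If confirmed, measure silencing by strand-specific RT-qPCR or across a splice junction, if the cassette has one. Stranded RNA-seq is the fallback for an ambiguous result.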